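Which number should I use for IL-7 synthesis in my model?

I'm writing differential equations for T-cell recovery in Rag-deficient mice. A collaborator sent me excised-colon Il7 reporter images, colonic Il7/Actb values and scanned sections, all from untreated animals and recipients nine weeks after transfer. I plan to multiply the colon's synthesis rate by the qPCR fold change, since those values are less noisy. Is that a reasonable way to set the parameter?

That could give your change in synthesis the wrong sign. Restoring T cells can raise Il7/Actb while total reporter output drops. The cells consume IL-7, so the hyperplastic epithelium producing it recedes. Imaging registers that loss, whereas qPCR largely cancels it because Actb is lost alongside Il7. Lower IL-7 also appears to ease receptor-dependent repression of the gene in the remaining cells.

Write synthesis as k × N × e, with N for producer number and e for expression per producer.

1. Set both variables to one for untreated mice.
2. Estimate recipient N from producers per crypt, allowing for any change in crypt number.
3. Calculate e as relative light divided by N.
4. Confirm that e and Il7/Actb shift the same way. If they don't, look for colitis, since leukocyte RNA dilutes the ratio.

Neither assay measures available protein, so k and consumption need separate data. Labs have had mixed results here, and the feedback evidence is indirect. Fit your data with and without a repression term before keeping it.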